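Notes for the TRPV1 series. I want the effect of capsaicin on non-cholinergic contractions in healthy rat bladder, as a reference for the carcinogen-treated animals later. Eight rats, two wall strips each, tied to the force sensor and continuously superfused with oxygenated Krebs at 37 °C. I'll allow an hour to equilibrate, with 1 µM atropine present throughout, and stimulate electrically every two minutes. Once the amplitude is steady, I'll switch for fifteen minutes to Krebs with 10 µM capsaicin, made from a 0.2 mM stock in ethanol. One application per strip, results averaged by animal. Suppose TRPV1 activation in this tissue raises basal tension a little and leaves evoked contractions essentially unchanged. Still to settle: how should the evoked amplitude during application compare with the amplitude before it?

If TRPV1 leaves evoked contractions alone, I'd expect a ratio near one, provided capsaicin is the only thing changing when I switch solutions. But going from 0.2 mM to 10 µM is only a twentyfold dilution, so the new Krebs contains 5% ethanol. That is roughly 0.85 M, and fifty times the usual 0.1% vehicle level.

Could the strip ignore that? I doubt it. Ethanol at hundreds of millimolar depresses nerve excitability, calcium entry and smooth muscle contraction, and can inhibit the P2X receptors carrying much of the atropine-resistant response. Continuous superfusion keeps it replenished for all fifteen minutes. It also sensitises TRPV1 and may shift resting tension, so even the basal change would be hard to attribute.

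I also wonder about ordinary rundown, but after a steady baseline, fifteen minutes should cost little compared with that solvent exposure. A matched 5% ethanol control would reveal the artefact, though I would still be studying capsaicin in impaired tissue.

As written, then, I expect evoked amplitude to fall clearly below its pre-application value, probably substantially, with at least partial recovery on washout. The fall would come from ethanol and could easily be mistaken for TRPV1-mediated inhibition. I'll make a 10 to 20 mM stock, giving 0.1 to 0.05% ethanol, include that concentration in the baseline Krebs, and use each rat's second strip as a vehicle time control. Measured from the local baseline, evoked amplitude should then stay essentially unchanged, with a small rise in basal tension.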